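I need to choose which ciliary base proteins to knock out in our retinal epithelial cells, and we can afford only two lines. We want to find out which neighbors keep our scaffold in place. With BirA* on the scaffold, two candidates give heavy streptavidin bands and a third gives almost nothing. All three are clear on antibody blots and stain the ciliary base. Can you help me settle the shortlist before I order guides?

Most people would order guides against the two heavy bands. That could exclude a close neighbor, because each band reflects roughly the product of local abundance, proximity and readiness to accept biotin. A low value for readiness can outweigh an ideal position.

Resolve the third candidate before spending the money. Check whether another nearby ligase is known to label it well, then make it the bait. Verify that the fusion reaches the ciliary base. Include ligase-only cells, and align streptavidin and antibody strips from one wide lane.

If the scaffold is strongly and specifically labeled, restore the candidate to the shortlist. Weak labeling of both its fusion and its endogenous form would then point to a poor substrate, so do not discard that construct for looking faint. If self-labeling is strong, tag geometry or abundance may explain the original gap. If neither bait labels the other, its status remains open.

Choose your two knockouts from the supported neighbors using functional evidence, such as scaffold displacement after knockdown. Brightness cannot tell you which protein binds directly or anchors the scaffold.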